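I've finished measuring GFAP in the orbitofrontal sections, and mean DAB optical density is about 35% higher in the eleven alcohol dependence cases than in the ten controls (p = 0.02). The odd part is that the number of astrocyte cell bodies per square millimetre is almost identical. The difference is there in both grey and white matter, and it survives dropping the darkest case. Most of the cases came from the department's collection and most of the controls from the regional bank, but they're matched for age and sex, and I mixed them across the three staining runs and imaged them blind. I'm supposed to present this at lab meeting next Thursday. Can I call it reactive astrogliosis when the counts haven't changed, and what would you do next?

I wouldn't call it reactive astrogliosis yet. Unchanged counts are no obstacle, because astrocytes often enlarge and upregulate GFAP without dividing. The problem is that diagnosis largely tracks tissue source, and so possibly time in formalin. GFAP staining can darken over years of fixation, so longer storage in the department could explain the difference in both grey and white matter. Mixed runs and blinding cannot remove that. GFAP can also stay level or fade, so check the direction in your own tissue.

Before Thursday, I would do the following:

1. Get fixation duration first, then postmortem interval, storage time and brain pH, and plot staining against each within groups. Check liver disease too, since it can alter GFAP.
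2. Plot each donor's optical density by source and diagnosis. If department controls are dark and regional cases pale, suspect source. A case excess within both is encouraging, though a few donors cannot settle it. Fit diagnosis with fixation duration, then with source, expecting wide confidence intervals. If the groups' durations don't overlap, adjustment cannot separate fixation from diagnosis.
3. Score cell body size and process thickness blind, since hypertrophy would support reactivity.

Afterwards, request controls from the department or cases from the regional bank, matched for fixation duration, which is the most decisive test. Add vimentin as a second reactivity marker and ALDH1L1 or SOX9 for counts independent of GFAP.

At lab meeting, you could say: "GFAP immunoreactivity was about 35% higher in cases, with similar astrocyte density. This could reflect reactivity, but diagnosis is partly confounded with tissue source and possibly fixation time."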